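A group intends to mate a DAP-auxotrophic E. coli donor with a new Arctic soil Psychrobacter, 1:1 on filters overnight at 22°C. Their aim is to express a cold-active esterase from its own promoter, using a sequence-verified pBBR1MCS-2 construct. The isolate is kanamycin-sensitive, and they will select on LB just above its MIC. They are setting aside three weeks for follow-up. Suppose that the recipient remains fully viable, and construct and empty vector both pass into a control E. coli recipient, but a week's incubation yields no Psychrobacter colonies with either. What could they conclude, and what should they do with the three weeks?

On the filter, the donor has to build a mating apparatus at 22°C and push a plasmid strand into its neighbour. The E. coli transconjugants show that it can, and that both plasmids are mobilizable. The Psychrobacter survives the night, so killing by the donor is excluded. Could the esterase be toxic? Possibly, but that cannot explain the empty vector's failure.

What happens to a strand that reaches Psychrobacter? It must become double-stranded, escape restriction and express kanamycin resistance before the drug stops translation. Selection just above the MIC is gentle, and an overnight mating gives early arrivals hours to make the enzyme, so excessive selection is an unlikely explanation. A week should also accommodate slow growth under the conditions used to measure that MIC.

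Then the cell divides. The plasmid must now make its Rep protein and recruit an unfamiliar host's replication machinery. Results with pBBR1 in Psychrobacter differ between laboratories, and it works in at least one strain, but broad host range does not guarantee that it can replicate here. If it cannot, resistance is diluted away within a few generations, and even efficient transfer leaves a blank plate. Both plasmids would fail alike, however many mating ratios, durations or esterase promoters were tried.

The result therefore shows only that this backbone does not detectably establish under these conditions, and says nothing about esterase expression. Replication is a strong suspect, although poor entry, restriction and a silent marker remain possible. Which change would both test that suspicion and advance the project? An origin already adapted to the genus would.

They should spend the three weeks obtaining or assembling a shuttle vector with a replicon from a native Psychrobacter plasmid, keeping the same transfer origin and kanamycin marker, and mate it alongside the original empty vector. If only the new vector yields plasmid-bearing colonies, replication was the likely barrier, and they should move the esterase with its promoter into it. If both fail, they should move expression to an already tractable cold-adapted host and treat this isolate's genetics as a separate project.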